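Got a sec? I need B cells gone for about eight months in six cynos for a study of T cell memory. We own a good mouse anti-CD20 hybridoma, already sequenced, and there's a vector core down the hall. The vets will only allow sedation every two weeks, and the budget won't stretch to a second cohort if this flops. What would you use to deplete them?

I'd use repeated infusions of an established macaque-adapted anti-CD20, such as the rhesus IgG1 version from the NHP Reagent Resource, after confirming cyno suitability. It fits your sedation schedule, and with only one cohort you want a proven depleter whose dose you can adjust.

Start at 20 to 50 mg/kg by slow IV infusion, repeat at weeks two and four, then dose about monthly, moving to every visit if B cells reappear. Have the vets ready for a first-dose reaction. Rituximab also works, but anti-drug antibodies can cut it short.

Your hybridoma in AAV is the alternative if eight months of protein is unaffordable. A simple chimera can keep depleting that long without framework grafting or immunosuppressants, which would disturb your T cells. Keep the mouse variable regions intact on macaque IgG1 and kappa, with the half-life-extending LS substitutions, and add three miR-142 target sites to the 3′ UTR to limit expression in antigen-presenting cells. Confirm killing of each animal's B cells, and give roughly 3 × 10^12 vg/kg of AAV9 across six IM sites to seronegative animals. Depletion should help suppress anti-drug responses, but durability against a target as abundant as CD20 is uncertain, so follow serum levels. You also can't switch expression off, so it's a poor choice if you need recovery. Keep infusions as the rescue.

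Either way, track B cells with a cyno-reactive CD19 clone or CD79a, because the drug masks CD20. Biopsy lymph nodes at baseline, around week six and late in the study, since blood overstates depletion. Allow for the small CD20-dim T cell population you'll also lose when interpreting memory responses.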